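Dear Mira,

When two calcineurin inhibitors barely slow a fungus, a hasty reader decides that it hardly needs calcineurin. Yet deleting the gene can hurt it much more. Possibly neither drug reaches its target adequately, so both understate the dependence.

Likewise, two different stains can show nothing in a blood culture that later grows yeast, possibly because sparse or clumped cells never reach the sampled drop. In each pair, one weakness could defeat both tests. Now to your project.

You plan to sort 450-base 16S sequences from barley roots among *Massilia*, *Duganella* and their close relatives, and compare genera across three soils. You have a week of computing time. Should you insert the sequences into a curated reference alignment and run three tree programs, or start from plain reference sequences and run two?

Your three programs would receive one input, and methods tend to repeat whatever is wrong with their common input. The alignment is your drop on the slide. With few bases separating genera, misplaced columns could make a wrong name look thrice confirmed.

For your family this is only a suspicion, but curated labels do mislead in freshwater Comamonadaceae, where the tribe Lhab-A2 appears to mix *Limnohabitans* with *Polaromonas* relatives.

So take the second route. Include near-full-length sequences from cultured members of every neighbouring genus, and align all references together with your reads in MAFFT. Build maximum likelihood and Bayesian trees, then repeat with the curated alignment and with everything trimmed to your region. Name a genus only where its group stays supported at both lengths after realignment, and otherwise report the family and database label.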